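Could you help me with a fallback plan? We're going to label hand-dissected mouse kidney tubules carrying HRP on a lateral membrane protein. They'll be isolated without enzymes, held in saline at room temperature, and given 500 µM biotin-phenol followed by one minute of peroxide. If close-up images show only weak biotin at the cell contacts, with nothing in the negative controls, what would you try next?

You would be judging the whole reaction by what remains at its starting point. When a label can relocate, a faint source may simply mean that the signal is somewhere else. Protein chemists meet this with disulfide-linked probes, which can hop from their true target onto another subunit, leaving the target dim and the bystander marked.

Your radicals can diffuse before attaching, and hand-dissected tubules keep their basement membrane. In fly follicle cells, your dose and timing put the strongest biotin on that matrix, micrometres from the bait, probably after local targets saturate. I can only suspect this in kidney, but if it holds, you would mistake excessive labelling for too little.

Before adding substrate or permeabilising, image bait and biotin across a complete tubule, including its outer edge. Empty controls don't exclude distant labelling, which also depends on enzyme and substrate. If the edge is brightest, turn the reaction down: test 80, 40, 20 and 10 µM, or quench at 15 seconds. Look for biotin peaking with the bait while remaining reliably detectable. Those values are starting points, so work them out again for slices or for a bait in another compartment.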